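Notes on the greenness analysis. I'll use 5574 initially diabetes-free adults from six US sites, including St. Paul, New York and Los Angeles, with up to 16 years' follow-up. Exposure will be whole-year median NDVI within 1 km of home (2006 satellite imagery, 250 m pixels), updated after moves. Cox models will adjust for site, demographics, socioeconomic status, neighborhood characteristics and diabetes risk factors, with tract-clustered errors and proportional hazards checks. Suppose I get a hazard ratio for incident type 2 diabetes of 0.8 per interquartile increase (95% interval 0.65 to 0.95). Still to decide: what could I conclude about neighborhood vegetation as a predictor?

NDVI measures green foliage through red and near-infrared reflectance, so it falls in winter, far more in St. Paul than in Los Angeles. Could a whole-year median distort the association? It would need to substantially reorder neighborhoods within cities, because adjusting for site absorbs differences between climates. Neighbors share the same seasons, and leafy areas generally still outrank paved ones, so the median is adequate.

I could conclude that greener surroundings predict lower type 2 diabetes incidence, independently of the measured covariates. Each interquartile increase is associated with a 20% lower hazard (95% interval 5% to 35% lower), although this observational result does not establish causation.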